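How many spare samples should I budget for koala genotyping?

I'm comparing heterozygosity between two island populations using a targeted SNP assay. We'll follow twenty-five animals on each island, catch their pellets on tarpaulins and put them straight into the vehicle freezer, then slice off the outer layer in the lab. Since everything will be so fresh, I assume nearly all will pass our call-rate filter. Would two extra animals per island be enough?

A budget based on freshness alone could badly overestimate your usable animals. Frozen, shaved pellets can lose roughly two-thirds of their loci, so two spares may be nowhere near enough.

Change the collection instead. At the tarpaulin, shake each pellet in your kit's starting volume of lysis buffer to dislodge its surface cells. Lift it out unbroken, freeze the liquid at −20°C and extract from that within a month. Call rates can then come close to those from tissue. The evidence is narrow, so estimate your pass rate with a small pilot.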